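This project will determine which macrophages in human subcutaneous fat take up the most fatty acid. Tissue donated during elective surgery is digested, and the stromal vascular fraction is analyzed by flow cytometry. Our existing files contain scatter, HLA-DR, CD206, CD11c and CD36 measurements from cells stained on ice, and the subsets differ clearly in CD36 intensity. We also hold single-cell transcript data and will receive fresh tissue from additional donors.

The primary endpoint will be directly measured uptake. We will incubate one million cells for 20 minutes at 37 °C in 200 µl RPMI with 0.5 mM BSA, 5 µM BODIPY C16, 5 nM TMRM and 20 nM MitoTracker Deep Red. Two cold washes in BSA buffer, viability and surface staining, and immediate acquisition will follow. Comparisons will be paired by donor.

Neither existing CD36 values nor scatter will determine the ranking. Both point backwards in naive mouse peritoneum, where smaller, dimmer MHCII+CD206+ macrophages take up more than F4/80-high residents, and MHCII-high cells gain surface CD36 during 20 minutes of warming. Whether human fat behaves similarly needs testing, so we will calculate each subset's background-subtracted ratio of warmed to cold CD36.

Our advance prediction will rest on intracellular CPT1A and on CD36 and PPARG transcripts, with mitochondrial potential as a cross-check, because these point correctly in the mouse peritoneum. Measured uptake will prevail in any disagreement. We will not infer oxidation or CD36 dependence from uptake alone.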